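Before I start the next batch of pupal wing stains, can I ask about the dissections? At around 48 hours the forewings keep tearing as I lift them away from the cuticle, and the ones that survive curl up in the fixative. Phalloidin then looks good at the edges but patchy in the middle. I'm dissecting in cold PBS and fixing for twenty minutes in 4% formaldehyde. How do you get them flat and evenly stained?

Fix the wings while they are still attached to the cuticle, and lift them afterwards. At 48 hours they are too soft to take much pulling, and the cuticle holds them flat while they firm up.

Cut around the forewing case with spring scissors, lift out cuticle and wing together, and rinse off the fat body. Fix wing side up in 4% methanol-free formaldehyde in PBS for 15 minutes at room temperature. Then, under PBS, cut the hinge and ease the wing off with a blunt needle or fine brush, holding only the base. Give it another 15 minutes of fixation in a flat-bottomed well. From then on, change the solutions around it, and use a spatula or cut pipette tip when you must move it.

The patchy middle is most likely poor penetration, often because the peripodial membrane is still covering the wing. Look for a thin, clear film and peel it away after fixing. Permeabilise in PBS with 0.3% Triton X-100 for 30 to 60 minutes, then stain overnight at 4°C with gentle rocking, one wing per well. About 1:100 of a standard 6.6 µM phalloidin stock is a reasonable start. Wash three times for 15 minutes, and avoid methanol, which ruins phalloidin binding.

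Include DAPI to help diagnose any remaining patches. If both stains fade centrally, suspect leftover membrane, or a domed wing leaving the focal plane, which a deeper z-stack will reveal. Good nuclei with weak actin suggest too little phalloidin or incubation time, while sharply bounded bare patches usually mean handling damage.

Mount through 50% and then 80% glycerol, with a tape spacer to protect the scale cells. If the wings still tear, do the whole fixation on the cuticle. If they still curl, fix them in a shallow drop under a coverslip on spacers for the first five minutes. Try this on a few pupae first, keeping the opposite forewing for your current method.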